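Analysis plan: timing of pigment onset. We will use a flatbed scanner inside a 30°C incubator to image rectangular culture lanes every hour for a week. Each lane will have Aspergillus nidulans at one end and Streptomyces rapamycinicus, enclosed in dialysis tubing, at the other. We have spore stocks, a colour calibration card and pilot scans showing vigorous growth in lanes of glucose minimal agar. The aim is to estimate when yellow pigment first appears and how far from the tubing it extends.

Both estimates require thin mycelium, so the pilot medium will be replaced. Even minimal agar supports a mat dense enough to leave induction barely visible, possibly because each cell receives too little inducer. Image processing cannot recover pigment that was never made.

Lanes will be cast from agar with no added carbon or nitrogen, containing 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. The fungus will spread from a 15 mm plug of minimal agar with 1% glucose, 10 mM nitrate and required supplements. The bacterium will have its own M79 agar plug inside the tubing. We will try several separations, expecting the tubing to weaken the response.

Onset will be the first sustained rise in yellowness above fungus-only lanes, scored in the thin growth. Reach will be the farthest point from the tubing that meets this criterion. Endpoint LC-MS will check for orsellinic and lecanoric acid.

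Support for this layout is qualitative and does not separate density from direct nutrient effects, so we will keep some uniformly fed lanes for comparison.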